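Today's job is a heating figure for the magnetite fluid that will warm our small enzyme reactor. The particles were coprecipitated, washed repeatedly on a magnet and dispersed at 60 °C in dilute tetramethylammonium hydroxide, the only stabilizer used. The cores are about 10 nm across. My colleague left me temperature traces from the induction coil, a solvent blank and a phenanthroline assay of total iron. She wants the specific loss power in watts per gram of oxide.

A rushed answer would divide by the iron mass and call it oxide, overstating the result by about 40%. Iron makes up only about 0.70 of the oxide's mass, so I need to convert.

Can I trust the assay to represent the particles? That fails after warm, concentrated citric acid treatment, which can turn about half the iron into complexes and tiny fragments that barely heat. Such fluids need their magnetic mass measured from the spontaneous moment. Ours was washed and dispersed in base alone, so that etching never happened. Total iron is adequate, and I have no reason to book the magnetometer.

I will take dT/dt from the traces, correct for the blank and heat loss, and multiply by the sample's heat capacity to get the power, P. The oxide mass in grams is the iron concentration in g/mL times the heated volume in mL, divided by 0.70. I will send her P divided by that mass, along with the field amplitude, frequency and assay used.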